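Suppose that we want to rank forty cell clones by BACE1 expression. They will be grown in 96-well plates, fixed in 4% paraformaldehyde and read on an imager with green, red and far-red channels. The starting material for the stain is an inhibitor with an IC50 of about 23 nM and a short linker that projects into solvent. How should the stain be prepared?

Any of the usual dyes will be about as large as this inhibitor. So much added material near a binding surface can spoil existing contacts or supply new ones. The A2A adenosine receptor illustrates the risk: a large tag on its inner tail leaves antagonist binding intact but blunts signalling, probably by getting in a partner protein's way.

In our screen the vulnerable contact is between inhibitor and enzyme, and losing it would make good clones look empty. Which dye does harm is an empirical matter. The cyanine Alexa647, attractive for its low background, yields a conjugate more than a hundredfold weaker than those of the rhodamines Alexa488 and Alexa568. It would pass a pilot on live overexpressing cells and then fail on the fixed plates.

Binding must therefore decide, and Alexa488 is the first choice. Check the conjugate's potency against the parent. On one fixed pilot plate, apply 100 to 300 nM for 15 minutes at room temperature, and proceed once wells preblocked with 2 µM unlabelled inhibitor fall to background.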